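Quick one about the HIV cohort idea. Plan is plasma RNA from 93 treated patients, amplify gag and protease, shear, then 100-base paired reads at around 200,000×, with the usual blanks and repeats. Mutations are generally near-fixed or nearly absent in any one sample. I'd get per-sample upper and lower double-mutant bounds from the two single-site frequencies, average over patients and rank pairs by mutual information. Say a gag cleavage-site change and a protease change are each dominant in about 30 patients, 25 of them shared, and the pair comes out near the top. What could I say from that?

Let's draw the table first. We have 25 patients with both changes, five with only gag, five with only protease and 58 with neither. Independence predicts about ten shared, so this is a strong association, with an odds ratio near 58 and mutual information of roughly 0.4 bits.

Our short reads usually won't span both sites, so could we be inventing double mutants? Within a sample, their frequency cannot exceed the smaller single-site frequency or fall below the sum minus one. If both changes are at 98%, we get 96–98% double mutants. If either is at 1%, we get at most 1%. The bounds become wide only when both sites are substantially mixed, and we'd need many such patients to erase an excess of fifteen. With mostly near-fixed or absent mutations, and bounds calculated before averaging, missing phase costs us little.

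Next we ask why the changes travel together. Shared drug selection or a common lineage could produce an association without one change compensating for the other. That leaves the co-occurrence intact, but we'd check regimen and subtype or phylogeny before assigning a mechanism.

So we can say that the two changes strongly covary across these treated patients and sit together on most circulating genomes in the shared cases where both are near fixation. We don't need long reads to establish that. The pair is a good candidate for gag–protease compensation, although the ranking alone doesn't demonstrate a functional interaction or tell us which came first.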